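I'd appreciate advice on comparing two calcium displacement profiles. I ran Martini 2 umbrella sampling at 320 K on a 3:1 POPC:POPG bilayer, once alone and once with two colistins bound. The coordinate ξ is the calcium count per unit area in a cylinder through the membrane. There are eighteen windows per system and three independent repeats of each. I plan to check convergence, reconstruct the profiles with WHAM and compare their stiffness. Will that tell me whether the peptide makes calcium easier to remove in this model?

Profiles report on ion displacement when matching coordinate values represent the same physical state of the membrane. That can fail for lipopolysaccharide in Martini 2, where calcium loss can freeze the packed core sugars with their ions and water, and colistin brings the onset to milder depletion. Your bilayer is POPC and POPG, well above their melting temperatures, and it has no such sugar layer. Your plan is appropriate as it stands.

Discard the equilibration period, confirm that neighbouring histograms overlap, and run WHAM separately for each repeat. Check that the first and second halves of the production data give matching curves.

Next, fit F = k(ξ − ξ₀)² + c over an equal width around each minimum. A lower ξ₀ with colistin means that the patch prefers less calcium, and a lower k means that departing from that density costs less. Estimate uncertainties from the three repeats. If the change clearly exceeds them, report it as colistin's effect on calcium displacement in this model.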